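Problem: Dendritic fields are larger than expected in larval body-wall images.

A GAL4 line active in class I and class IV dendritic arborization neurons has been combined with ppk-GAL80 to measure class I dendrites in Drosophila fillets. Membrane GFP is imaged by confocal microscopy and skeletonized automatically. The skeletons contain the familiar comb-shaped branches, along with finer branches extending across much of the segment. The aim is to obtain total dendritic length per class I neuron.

Likely cause: Class IV neurons may still be labeled. Their expression of ppk does not guarantee that ppk-GAL80 represses this driver in them. Repression can fail throughout a cell class, and the software will then join two classes into one skeleton.

Remedy: Treat both classes as present until staining shows otherwise. Counterstain with anti-HRP to reveal the sensory neurons, identify their somata by position and shape, and score each for GFP. Include adjacent segments, whose dendrites may enter the field. Dismiss class IV only where its identified cells have no reporter.

Wherever class IV somata are green, trace outward from them first, using their large, space-filling arbors as a guide. Remove those branches from the skeleton and tentatively attribute the rest to class I. Record inseparable overlaps as unassigned length instead of adding them to either class. Raising the brightness threshold is no substitute, because it also erases thin target branches.

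Verification: Compare field boundaries and branch tips with those from an independent, narrower class I driver, after checking which cells that line labels.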